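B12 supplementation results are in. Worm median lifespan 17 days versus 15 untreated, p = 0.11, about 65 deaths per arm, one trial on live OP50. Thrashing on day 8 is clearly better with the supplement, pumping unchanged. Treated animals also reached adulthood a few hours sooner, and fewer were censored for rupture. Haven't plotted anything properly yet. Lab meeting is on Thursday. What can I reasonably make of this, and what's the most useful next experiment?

You have a promising movement result and an unresolved lifespan result. A two day gain is about 13%, which 65 deaths per arm can easily miss. Faster development fits B12's known effects, since OP50 is a poor source, and suggests that the supplement is getting in. Better thrashing could mean slower decline or simply stronger worms at every age, and unchanged pumping doesn't contradict it. Treat the rupture difference as an observation to repeat, noting that unequal censoring can bias survival.

For Thursday, plot Kaplan-Meier curves with censoring counts, and thrashing and pumping as one point per worm. Count age from adulthood, and rerun survival with ruptures as deaths to see whether the picture changes. Label it all as one trial.

The most useful next experiment is a larger, blinded repeat. Aim for three independent trials of about 120 to 150 worms per arm, matched at L4, with thrashing on days 1, 4, 8 and 12. A gap that widens with age would support slower decline. If you can manage a third arm, start B12 at L4 to separate adult effects from developmental ones. Choose the survival test beforehand. If your current curves separate early and then converge, which logrank can miss, specify the early-weighted Gehan-Breslow-Wilcoxon test and report logrank alongside.

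If the effect holds, repeat on killed OP50 to see whether it needs bacterial metabolism. If lifespan stays flat but thrashing repeats, better movement in old age is still a worthwhile result.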